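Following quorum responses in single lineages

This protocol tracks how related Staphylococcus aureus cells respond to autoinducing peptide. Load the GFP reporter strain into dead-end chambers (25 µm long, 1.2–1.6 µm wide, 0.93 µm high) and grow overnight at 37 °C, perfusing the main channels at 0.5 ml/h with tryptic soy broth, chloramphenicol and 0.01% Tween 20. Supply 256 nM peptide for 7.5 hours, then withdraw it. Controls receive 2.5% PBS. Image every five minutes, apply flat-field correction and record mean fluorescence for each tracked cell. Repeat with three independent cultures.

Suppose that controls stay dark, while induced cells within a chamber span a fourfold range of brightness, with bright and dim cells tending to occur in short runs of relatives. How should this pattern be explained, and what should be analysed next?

Let's sit with a cell at the closed end of a chamber. Everything reaches us by diffusion, and our neighbours are our relatives, so a supply gradient could masquerade as family resemblance. How long do we wait for peptide? At a diffusion coefficient of roughly 300 µm²/s, it crosses 25 µm in a second or two. Even if packed cells slow it a hundredfold, we wait minutes out of 7.5 hours. Receptors upstream bind some, but the flow keeps replenishing it, and starving us would take rapid, continuous destruction. We should see essentially the same dose as the cell at the mouth.

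Nutrients are consumed, so are we hungry? We have rich broth, only about two dozen cells ahead of us, and gaps around those round cells. A modest growth difference is possible, but is unlikely to produce fourfold differences in brightness. It would also give a smooth trend with depth, repeated across chambers, whereas we see short bright and dim runs.

Now we divide. Both daughters inherit our GFP, AgrC, AgrA and any reporter plasmids, so they start alike and drift apart over subsequent generations. They also stay side by side, which produces just such runs. Some resemblance comes simply from sharing stable GFP, so brightness alone doesn't tell us how long promoter activity is remembered.

We should therefore read this as cell-to-cell variation in the response, inherited over a few generations. Next we build lineage trees, estimate GFP production rates corrected for growth dilution, and see how correlations decay from sisters to cousins, with depth as a routine covariate. Comparing onset times and shutoff after withdrawal, allowing for GFP maturation, will then help show whether relatives share a persistent expression state or mainly inherited protein.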